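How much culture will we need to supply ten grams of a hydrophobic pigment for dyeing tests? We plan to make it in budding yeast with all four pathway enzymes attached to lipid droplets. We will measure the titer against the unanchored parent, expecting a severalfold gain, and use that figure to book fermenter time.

Volume equals ten grams divided by recoverable titer, so strain choice comes first. Call the parent's titer P, the best single fusion's S and the combination's C. Then C/P = (S/P) × (C/S), so a large first factor can hide a second below one.

For yeast prodeoxyviolacein, C/S can fall below one half, more than doubling the volume needed. Labs disagree on this penalty, so measure yours. Screen single fusions, starting with the enzyme whose substrate is most hydrophobic, usually the last. Grow all three strains in matched triplicates, and book using S unless C exceeds it.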